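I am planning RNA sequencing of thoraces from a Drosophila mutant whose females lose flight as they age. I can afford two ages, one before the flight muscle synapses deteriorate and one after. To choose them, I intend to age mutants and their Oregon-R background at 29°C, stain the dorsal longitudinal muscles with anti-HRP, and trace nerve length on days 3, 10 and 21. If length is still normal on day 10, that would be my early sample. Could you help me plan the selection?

A length measurement comes from following stained neuronal membrane. Anti-HRP labels that membrane whether or not the boutons, the terminal swellings, carry detectable synaptic proteins. In females of several flight-impaired mutant lines, length on these muscles holds or rises with age while the share of boutons carrying synaptic markers falls. If your mutant does the same, your early sample could come from flies already in decline. Other lines do shorten, so measure both before spending on sequencing.

1. Age mutant and Oregon-R females at 29°C to days 3, 10 and 21, with at least four flies per group. Oregon-R gains length on its own, so include it at every age. Test flight as well, since markers can fall without a detectable flight defect.
2. Co-stain with anti-HRP and the presynaptic marker anti-Synapsin (3C11, 1:25), leaving the primary antibodies on for 48 hours at 4°C.
3. Image anterior fiber D from its surface in 30 confocal slices, 1.0 µm apart, at 63× with 2.5× zoom. Keep settings identical.
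4. With the files coded, trace length and mark boutons using only anti-HRP. Boutons lacking Synapsin must enter the count.
5. For each fly, calculate 100 × Synapsin-positive boutons / all boutons, first trying a threshold fixed from young controls. Compare the mutant's change with Oregon-R's.

If Synapsin falls more than in controls while length holds or rises, date the decline by markers and add postsynaptic anti-dPak at 1:2,000. If both fall beyond controls, length is usable too. If only length changes, keep tracing and check dPak. Equal changes in controls suggest normal aging, background or staining. If neither changes despite flight failure, examine dPak, muscle and physiology before sequencing.

Marker loss probably reflects deterioration, though poor staining of old mutant tissue remains possible. Sequence the last age at which both readouts match controls and the first at which the mutant clearly declines.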